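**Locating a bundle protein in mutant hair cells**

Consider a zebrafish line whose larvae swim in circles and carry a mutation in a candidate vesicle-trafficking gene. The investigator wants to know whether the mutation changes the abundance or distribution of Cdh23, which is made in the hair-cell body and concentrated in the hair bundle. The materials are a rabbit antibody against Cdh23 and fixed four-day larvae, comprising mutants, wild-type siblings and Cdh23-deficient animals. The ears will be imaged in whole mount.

Detection must be chosen for the faintest compartment of interest. A fluorophore-conjugated secondary can show Cdh23 in bundles yet miss the cell-body pool even in wild type. Because impaired transport may still label bundles, a mutant with severely depleted cell bodies can pass as normal. Enzymatic amplification brings this pool into view.

After the primary incubation, begin with these conditions:

1. Give five 30-minute washes in PBS containing 0.01% Tween-20.
2. Postfix in 4% paraformaldehyde for 20 minutes, rinse and block again.
3. Add biotinylated anti-rabbit at 1:250 overnight at 4°C, then repeat the washes.
4. Combine avidin and biotinylated peroxidase (Vectastain Elite ABC), each at 1:100 in azide-free block. Let the mixture stand for 20 minutes and apply it for 25.
5. Give at least four 5-minute washes.
6. Incubate for 20 minutes in fluorescent tyramide at 1:50 in prewarmed amplification buffer.
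7. Stop and wash repeatedly in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20.
8. Mount in antifade and image entire cells in confocal sections about 0.8 µm thick.

The wild-type pilot matters most, since a stain that leaves normal cell bodies blank cannot show their depletion. Adjust antibody dilution and development until they clearly exceed background without the reaction plateauing, then process all genotypes identically. Assess bundles separately in parallel larvae stained with a conjugated secondary.

Background is amplified too. Verify that cytoplasmic labeling drops in Cdh23-deficient larvae, and omit the primary to detect secondary binding and endogenous biotin or peroxidase. If a second target will be amplified, first inactivate the peroxidase and block avidin and biotin.

Tyramide signal is nonlinear, so describe relative differences without converting them to fold changes. It also resolves fine puncta poorly and is unnecessary when a conjugate shows every relevant pool. The evidence is qualitative and narrow, so try both methods on any new target.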